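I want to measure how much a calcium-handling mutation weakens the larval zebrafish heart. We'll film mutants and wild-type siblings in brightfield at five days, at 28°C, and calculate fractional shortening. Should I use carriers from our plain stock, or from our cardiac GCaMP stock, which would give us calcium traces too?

Your second option puts a reporter inside the working cells of every animal. Reporters can alter what they follow, and needn't alter both genotypes equally. In yeast, a tagged fragment used to track a prion protein can erase a mutation's effect on aggregate size, even when both strains carry a tracer.

Your tracer would bind calcium throughout development, so a harmful mutation might look mild. In engineered heart tissue, sustained GCaMP6f partly treats a phospholamban defect, probably through calcium buffering, while slightly weakening controls. For fish, that is only a suspicion.

Take your estimate from the plain stock, and regard the sensor as a separate intervention. Before trusting the traces, breed clutches containing both genotypes with and without GCaMP. If mutant-to-wild-type shortening is reliably closer to one with the sensor, it is hiding disease.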